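A microbiologist would naturally assume that a gene still works if a repeat inside it grows by three bases, since the reading frame survives. Yet that one extra amino acid can abolish detectable enzyme activity, for unknown reasons. Meeting one requirement for function leaves the others untested.

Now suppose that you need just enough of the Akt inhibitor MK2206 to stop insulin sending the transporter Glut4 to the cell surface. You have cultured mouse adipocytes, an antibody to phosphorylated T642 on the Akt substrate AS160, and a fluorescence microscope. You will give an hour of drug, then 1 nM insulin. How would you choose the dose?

That antibody is tempting, but it reports one step along the way, and a step can look healthy while something else essential fails. Treat the band as our microbiologist treats the reading frame, and you may call blocked cells active. Then you add more drug, inviting off-target effects.

In fact, MK2206 can eliminate Glut4 translocation with plenty of T642 phosphorylation left. Nobody knows why, and not every lab finds the same, so check in your own cells. Let translocation choose the dose. Express HA-Glut4-GFP, stain intact cells for surface HA, and divide by GFP. Cover 0.01 to 10 µM, with and without insulin, and pick the lowest dose that removes at least 90% of the vehicle response. Expect around 1 µM. Then express Akt2-W80A, which resists the drug, and make sure that the response returns at that dose.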